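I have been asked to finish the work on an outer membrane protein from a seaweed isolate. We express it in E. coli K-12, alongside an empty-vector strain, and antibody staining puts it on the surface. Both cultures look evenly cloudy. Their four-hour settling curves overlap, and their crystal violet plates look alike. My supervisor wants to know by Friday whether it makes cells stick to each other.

Settling curves come from cells that collide, hold on and build clumps heavy enough to sink. Crystal violet signal comes from cells anchored to plastic. A protein that grips only between tightly packed neighbors could leave both unchanged, so I cannot answer yet. I need to pack the cells and watch them come apart.

I'll dilute late-exponential cultures in medium to OD600 0.5 and spin 5 mL in matching 15 mL tubes (3,200 × g, 5 minutes, 4 °C). Above all, I must leave pellet and supernatant alone, because my habitual vortexing would erase the signal. The tubes will roll at 33 rpm at room temperature while I read OD600 from the top at 0, 30, 45, 60, 90 and 120 minutes. These settings are little tested, so I'll check that the control clouds gradually.

Across three independent experiments, I'll compare areas under the curves. A smaller area would suggest cohesion, provided total OD matches after final resuspension. Until then, I can only report that suspended cells did not aggregate under our conditions.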